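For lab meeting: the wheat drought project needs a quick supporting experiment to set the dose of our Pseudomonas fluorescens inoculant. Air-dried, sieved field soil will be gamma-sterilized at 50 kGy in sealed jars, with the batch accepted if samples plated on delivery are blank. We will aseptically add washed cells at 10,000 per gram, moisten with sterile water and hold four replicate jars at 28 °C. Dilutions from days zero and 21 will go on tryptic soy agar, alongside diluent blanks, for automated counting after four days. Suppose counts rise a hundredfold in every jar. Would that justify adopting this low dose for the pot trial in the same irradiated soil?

A hundredfold rise takes me from ten thousand to about a million colony-forming units per gram. That is entirely plausible for P. fluorescens in irradiated soil, where killed biomass supplies nutrients and competitors are scarce. The lack of competition would undermine extrapolation to a field, but the pots use the same soil. Washing the cells limits nutrient carryover, and the diluent blanks cover contamination from the plating reagents.

What I still need to know is whose colonies I am counting. Tryptic soy agar grows many soil bacteria, and an automated counter will not identify them. Fifty kilograys is a heavy dose and often sterilizes soil, but dryness increases radiation tolerance, and field soil contains spores and other resistant cells. Blank plates on delivery test a small amount of soil before rare or injured survivors have had time to recover in it.

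I then give any survivors water, nutrients and three weeks at 28 °C. Even one cell per gram needs only about twenty doublings to reach a million, roughly one a day. The inoculant might suppress them, but at this low starting density I cannot assume so. Agreement among four jars argues against sporadic handling contamination, yet all four share one soil and one irradiation, so regrowth could be just as consistent. Day-zero counts would look right either way.

The same result could therefore come from a thriving inoculant or from a declining one masked by recovering residents. I think real inoculant growth is the likelier explanation, but the design cannot distinguish them, and being wrong would mean running a drought trial with too little inoculant to test.

That risk is enough that I would not adopt the dose on total counts alone. I would include uninoculated jars, moistened and incubated identically, and check day-21 colonies for fluorescence on King's B. If those show that the increase belongs to our Pseudomonas, I would take the low dose into the pots.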